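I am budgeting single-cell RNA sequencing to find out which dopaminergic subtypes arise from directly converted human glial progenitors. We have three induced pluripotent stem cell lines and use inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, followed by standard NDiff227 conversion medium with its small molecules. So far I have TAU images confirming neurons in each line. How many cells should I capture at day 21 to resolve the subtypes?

The capture number follows from the dopaminergic fraction, and your medium is likely to keep that fraction tiny. TAU will not warn you, since general neuronal yield can look similar in media that differ about tenfold in tyrosine hydroxylase (TH) efficiency.

Revise the culture before paying for libraries. Begin doxycycline, 2 µg/mL, the day after transduction and never withdraw it. At day 3, change to B27-supplemented Neurobasal with your normal trophic support. Exclude CHIR99021, valproate and all three SMAD inhibitors (SB431542, LDN193189 and Noggin). Simply removing them from NDiff227 is insufficient, because that base also suits these cells poorly. Fibroblast protocols are a bad guide here, as fibroblasts gain from CHIR99021.

With so little replication behind this recipe, verify it against your present medium by staining each line for TH on day 14. Then estimate cells to capture as the dopaminergic cells wanted divided by the TH-positive fraction of all cells. Recheck that fraction near harvest and allow for dissociation losses. Unconverted glia keep dividing in the simpler medium, so expect glial and cycling clusters too.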